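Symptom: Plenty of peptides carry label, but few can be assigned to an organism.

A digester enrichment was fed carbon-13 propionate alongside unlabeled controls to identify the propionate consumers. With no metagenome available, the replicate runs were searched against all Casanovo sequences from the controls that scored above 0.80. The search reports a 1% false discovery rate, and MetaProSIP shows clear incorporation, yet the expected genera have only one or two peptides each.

Rebuild the database from pooled predictions scoring above 0.99, and search the spectra again. Disable cleavage, hold the false discovery rate at 1%, and requantify.

The likely cause is that the loose threshold admitted same-mass misreadings of genuine peptides. Derived from your spectra, they can score higher than both the correct entries and the decoys. Removing unassignable hits from the existing table cannot help, because the correct sequences have already lost those spectra. A smaller database sacrifices some true entries but can restore more.

To confirm the diagnosis, look for spectra that move from an unmatched sequence to a known protein. Try complete searches at several neighboring thresholds, since the best value is not established for every community or program. Adopt the one maximizing labeled peptides that are detected in at least two samples and match likely digester organisms.

Then repeat the lowest common ancestor assignment, with leucine equal to isoleucine and three replicated peptides per taxon. Submit remaining unassigned labeled peptides to a similarity search, as their organisms may simply lack references.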